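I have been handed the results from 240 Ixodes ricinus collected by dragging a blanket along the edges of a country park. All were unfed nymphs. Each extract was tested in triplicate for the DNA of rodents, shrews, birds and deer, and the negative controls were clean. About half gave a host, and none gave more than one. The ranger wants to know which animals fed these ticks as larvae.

Could these detections belong to different life stages? In questing adults they could, because larval host DNA can survive two molts and appear alone or beside the nymphal host. But these are nymphs, which have fed only once, so every detected meal is larval. I will go ahead as usual, dividing each host's detections by all host detections, counting each host once per tick, and reporting shares of detected larval meals. Findings on how long DNA persists vary between labs, so I will also compare detection rates and shares across collection dates.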